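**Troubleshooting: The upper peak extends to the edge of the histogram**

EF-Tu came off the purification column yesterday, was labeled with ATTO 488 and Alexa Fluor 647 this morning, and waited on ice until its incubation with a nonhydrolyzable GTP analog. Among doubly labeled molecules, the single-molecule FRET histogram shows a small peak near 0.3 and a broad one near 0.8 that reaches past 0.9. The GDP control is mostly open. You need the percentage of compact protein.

Most people would first fit two peaks and compare their areas, and that is correct here. The upper tail would deserve suspicion if the labeled EF-Tu had been frozen and thawed, which can unpredictably add a population at E = 0.9–1, even with 25% glycerol. Your sample went from labeling to ice to measurement within a day, so that cause is absent. Fit the whole distribution, including the tail, which real compact molecules also produce. Divide the upper peak's area by the combined area and multiply by 100.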